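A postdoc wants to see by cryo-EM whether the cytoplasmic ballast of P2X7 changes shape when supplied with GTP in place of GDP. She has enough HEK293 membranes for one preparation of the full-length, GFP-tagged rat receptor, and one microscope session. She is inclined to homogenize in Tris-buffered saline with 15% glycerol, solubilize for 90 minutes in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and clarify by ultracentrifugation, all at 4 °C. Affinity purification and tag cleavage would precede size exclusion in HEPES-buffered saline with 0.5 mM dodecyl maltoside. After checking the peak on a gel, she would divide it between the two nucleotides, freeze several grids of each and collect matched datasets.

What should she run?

The purification is a reasonable one for this receptor. Dodecyl maltoside at 40 mM with cholesteryl hemisuccinate should extract it well, and 0.5 mM remains about three times the critical micelle concentration. Omitting the sterol at size exclusion could trouble a fragile protein, but P2X7 has extensive subunit contacts and a palmitoylated region anchoring its cytoplasmic assembly. Switching detergent or adding nanodisc reconstitution would gamble the only preparation without a clear need. Activation by GTP at the extracellular site is also unlikely, since that site strongly favours adenine nucleotides.

The more serious risk is that the ballast will already be occupied. Its guanine nucleotide pocket binds GDP tightly, so cellular GDP may stay with the receptor throughout a cold purification. Adding GTP just before freezing could then yield two GDP-bound structures, whose similarity would be mistaken for evidence that GTP changes nothing. Neither the gel nor the elution profile would reveal this. The exchange rate is uncertain, but time, excess GTP and removal of released GDP all favour replacement. Stripping the pocket with harsh treatment or chelators is unattractive because the ballast also holds structural zinc. Hydrolysis should be slow in cold buffer without added magnesium, so an analogue is probably unnecessary.

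She should run the purification as planned, then dialyse the two halves overnight at 4 °C against size-exclusion buffer containing 1 mM fresh, high-purity GTP or GDP, before concentrating and freezing. In processing, she should refine locally on the ballast and require density for the gamma phosphate in the GTP map, absent from the GDP map, before interpreting the comparison. With that density, an unchanged ballast is a meaningful negative at the resolution achieved. Without it, exchange remains unproven and the question stays open.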